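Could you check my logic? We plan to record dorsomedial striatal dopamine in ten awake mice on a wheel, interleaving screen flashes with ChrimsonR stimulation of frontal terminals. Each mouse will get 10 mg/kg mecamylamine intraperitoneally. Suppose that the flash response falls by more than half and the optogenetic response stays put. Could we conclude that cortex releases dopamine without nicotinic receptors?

You would be validating a blocker on a natural input and then trusting it against a strong artificial one. A system pushed hard may need only some of its capacity to respond fully, so much can be lost unnoticed. Honeybees, for instance, can respond equally to well and poorly learnt odours when these are concentrated, probably because even a weak memory then triggers the response.

Your laser could be that concentrated odour, and the receptors that escape the drug that weak memory. You would then report a non-nicotinic pathway where there is substantial nicotinic dependence. This explanation hasn't been tested, but the false negative does occur: systemic mecamylamine at your dose can give exactly your pattern, while local infusion removes about 60% of the optogenetic response.

So no, you couldn't conclude that. Peripheral effects limit a higher dose, and don't assume that gentler stimulation will help. Implant optofluid cannulas so that light and drug reach the recording site together. Take about 7.5 minutes of baseline, stimulating every 30 seconds. Infuse fresh, filtered mecamylamine, 2 µg/µL in saline, at 0.06 µL/min for ten minutes, and record again. Compare the percentage remaining with saline infusions in the same mice on counterbalanced days.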